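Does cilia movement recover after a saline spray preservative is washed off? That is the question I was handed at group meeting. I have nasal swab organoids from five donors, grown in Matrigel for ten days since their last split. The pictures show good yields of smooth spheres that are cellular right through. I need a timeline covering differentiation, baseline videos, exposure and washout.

Being cellular right through means that these spheres lack lumens. If I differentiate them now, I may have hardly any baseline beating, and so no recovery to measure. I will allow four days for cavities to open in Advanced DMEM/F-12, adding nothing except 1% each of HEPES, GlutaMAX and penicillin/streptomycin and refeeding midway. Then come 6–10 days of complete PneumaCult-ALI plus 10 µM DAPT, changed on alternate days. Reports from other groups conflict, so I will also switch some wells immediately and see whether pretreatment really raises the proportion beating.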